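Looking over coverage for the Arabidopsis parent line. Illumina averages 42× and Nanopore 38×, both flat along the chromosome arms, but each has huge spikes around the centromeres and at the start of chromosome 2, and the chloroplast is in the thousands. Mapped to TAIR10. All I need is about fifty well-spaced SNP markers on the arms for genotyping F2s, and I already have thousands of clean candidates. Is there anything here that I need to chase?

No, that is normal coverage for Arabidopsis mapped to TAIR10. The centromeric repeats are largely missing from the assembly, so their reads pile onto the few copies present. The start of chromosome 2 borders a 45S ribosomal DNA array, which does the same thing, and leaf cells carry very many copies of the chloroplast genome. Your arms are flat and well covered, so go ahead and pick markers.

- Take about 12, 8, 10, 8 and 12 markers on chromosomes 1 to 5 respectively. One every 2 to 2.5 Mb gives roughly 10 cM spacing, which is plenty for an initial F2 map.
- Include one near each chromosome end and one on either side of each centromere, staying outside the spikes. A larger physical gap there is fine because recombination is low.
- Choose homozygous SNPs supported by both platforms, with high mapping quality and about 25 to 60× Illumina depth. Apparent heterozygosity in an inbred line often marks a duplication, so skip those patches and annotated transposons.
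- Make sure that each SNP distinguishes your two parents. If the other is Col-0, differences from TAIR10 should nearly all work. Otherwise, check its reads or the 1001 Genomes data.
- Look for at least 50 bases of unique sequence on each side, with no other variants in either parent.

I would use KASP for fifty markers across a sizeable population. CAPS or dCAPS suits a small number of plants if you would rather run gels, while multiplexed amplicon sequencing becomes attractive with many hundreds.

Keep a spare candidate for each interval, and test the assays on both parents and an F1 before running the F2s. If you have no F1 DNA, an equal mix of the parental DNAs makes a good heterozygous control.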